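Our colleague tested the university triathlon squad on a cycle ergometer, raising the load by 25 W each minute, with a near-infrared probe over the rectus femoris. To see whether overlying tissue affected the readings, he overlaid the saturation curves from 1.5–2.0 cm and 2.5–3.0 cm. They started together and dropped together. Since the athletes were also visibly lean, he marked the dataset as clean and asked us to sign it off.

We cannot sign yet. Even triathletes carry enough fat to dampen both curves together, and the slope calculation only cancels thin, skin-like absorbers. He should measure each athlete's fat thickness under the probe and, for both pairs, regress the drop from easy pedaling to exhaustion on it. Smaller drops under thicker fat would support dilution, once sex and fitness are considered. He should also calculate 100 × (long − short)/short for total hemoglobin, where a positive value suggests layering. In such a uniform squad, a flat regression would leave the question open.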